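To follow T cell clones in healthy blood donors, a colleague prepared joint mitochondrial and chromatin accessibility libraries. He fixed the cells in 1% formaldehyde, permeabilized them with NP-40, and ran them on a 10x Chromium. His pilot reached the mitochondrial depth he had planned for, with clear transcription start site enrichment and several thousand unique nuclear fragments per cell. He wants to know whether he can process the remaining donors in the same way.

He should go ahead with the preparation unchanged. Formaldehyde becomes a concern when this protocol is carried over to DNBelab C4. There it gives a low mitochondrial share, possibly because crosslinked DNA amplifies poorly in the droplets, and cold absolute methanol is the first remedy to try. His cells went through a Chromium, the instrument for which the formaldehyde protocol was developed. The benefit of methanol on C4 does not establish any benefit on 10x, and his pilot already meets his needs.

For the other donors, he should hold fixation and permeabilization times constant and use a reference in which nuclear copies of mitochondrial DNA are masked. The pilot's mitochondrial fraction and duplication rate can set the sequencing allocation. Each batch still needs the routine checks on per-cell coverage and nuclear fragment counts. He can then define clones from confidently detected variants, seeking sensitive independent confirmation for any very rare call on which a conclusion rests.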